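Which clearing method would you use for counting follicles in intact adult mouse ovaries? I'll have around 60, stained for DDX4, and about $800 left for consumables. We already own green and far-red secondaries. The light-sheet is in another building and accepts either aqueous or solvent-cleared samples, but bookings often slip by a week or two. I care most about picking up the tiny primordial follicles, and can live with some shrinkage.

I'd use iDISCO+ with DDX4 in far-red. It clears fatty adult ovaries well, the reagents are cheap, and samples keep for weeks, so slipped bookings won't matter. Far-red also lifts primordial oocytes above the ovary's strong green autofluorescence, which you can record for anatomy.

Remove the bursa and fat, and fix overnight in 4% PFA. Follow the methanol pretreatment, including overnight bleaching in 5% peroxide, then allow about five days in primary (start at 1:200) and four in secondary (1:500) at 37°C. Embed in agarose for handling, dehydrate, treat with dichloromethane in a hood and clear in DBE. Store dark in full, tightly capped tubes.

Primary antibody will be your main expense. At 1 ml per ovary you'll need 300 µl, so price that first and titrate on three or four spares.

Primordial oocytes are only around 15 µm across before shrinkage, so aim for 1 to 2 µm pixels, 2 to 3 µm steps and the thinnest sheet available. Confirm in the pilot that you can separate clustered ones, and check automated counts by hand.

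Ethyl cinnamate is a good substitute for DBE if the facility prefers something less hazardous. I'd choose CUBIC only if shrinkage makes neighbours inseparable, since it's slower and the samples store less well.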